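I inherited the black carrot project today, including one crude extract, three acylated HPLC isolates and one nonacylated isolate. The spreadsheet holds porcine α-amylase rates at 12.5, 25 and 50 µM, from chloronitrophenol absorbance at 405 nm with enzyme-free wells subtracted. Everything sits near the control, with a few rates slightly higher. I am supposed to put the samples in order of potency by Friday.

I can't call these inactive yet. Black carrot preparations, even after HPLC, can inflate the apparent rate enough to swallow modest inhibition. Perhaps co-purified compounds strengthen the product's absorbance. That is unproven, but wells without product would never reveal it.

I'll equilibrate the pigments at assay pH for an hour, compare chloronitrophenol standard curves with and without each, and use the matching slopes. That remedy is unvalidated, so my priority is single-injection calorimetry.

The cell gets 1 mM substrate (S0) at 37 °C, with or without 100 µM pigment. I'll inject enzyme to 5 nM and follow baseline-corrected power P until the reaction ends. Integration gives cumulative heat Q and total heat Qtot, which should resemble the control's. Then I'll plot v = S0 × P/Qtot against S = S0 × (1 − Q/Qtot).

Repeating at 25 µM will separate interference from dose. If inhibition there shows only as heat, calorimetry sets Friday's order. Other groups' findings conflict, so I'll verify my concentrations and include commercial cyanidin-3-glucoside, without assuming that acylated means stronger.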